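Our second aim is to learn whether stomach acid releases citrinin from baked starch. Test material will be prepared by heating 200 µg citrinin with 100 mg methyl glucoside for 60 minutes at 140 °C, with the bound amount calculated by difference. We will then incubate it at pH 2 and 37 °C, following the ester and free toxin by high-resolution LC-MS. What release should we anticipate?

Colleague's comment: The test material is made from a proxy, and its content is inferred from what goes missing. Disappearance cannot distinguish attachment from destruction, and a proxy need not favour the same fate as the original. Your calculation would count degraded citrinin as bound. I would expect little apparent release, which you might report as stable binding to starch when there was hardly any conjugate to begin with.

Methyl glucoside degrades citrinin but yields traces of identifiable conjugates at best. Nobody knows why. Make the material with 100 mg soluble starch instead, drying the toxin onto it overnight and heating uncapped. Before LC-MS, digest with 100 µL heat-stable α-amylase in 2 mL water for 30 minutes at 95 °C, neutralising acid-treated portions first.

The intact ester will be too faint to follow usefully. Track the conjugates that have shed water and CO₂, at m/z 369.154 for one glucose and 531.207 for two. Establish that they are present, and then compare their signals with and without acid treatment.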